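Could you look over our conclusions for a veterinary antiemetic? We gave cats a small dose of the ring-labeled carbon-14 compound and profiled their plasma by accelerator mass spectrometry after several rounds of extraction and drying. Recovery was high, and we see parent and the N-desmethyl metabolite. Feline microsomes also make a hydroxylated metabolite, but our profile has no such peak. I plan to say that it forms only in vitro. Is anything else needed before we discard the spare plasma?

Keep that plasma and analyze it by LC-MS with as little handling as possible before you write that sentence. If the hydroxyl sits on the N-methyl group, the metabolite can shed formaldehyde during workup and become your N-desmethyl peak. The ring label stays in the extract, so recovery looks fine. Reinjecting that extract would repeat the error.

Thaw untouched tubes covering the profiled times, precipitate the proteins once in the cold, and skip the drying. Inject promptly on a high-resolution instrument, next to the fully processed material. Look for parent plus 15.995 Da and parent minus 14.016 Da, matching retention times and fragments to the microsomal products. Then divide each metabolite's signal by the parent's and compare preparations.

If the hydroxylated compound appears only with gentle handling, call it circulating but unquantified, and note that the N-desmethyl figure may include it. Evidence for this artifact comes from a single drug, so test conversion yourself by adding microsomal incubate to blank cat plasma and preparing it both ways.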